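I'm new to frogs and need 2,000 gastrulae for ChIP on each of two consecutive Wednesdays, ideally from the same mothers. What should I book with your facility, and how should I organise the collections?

Assuming Xenopus laevis, book four females and a male for each week, and tell us you would like the same females twice. They can lay about as many eggs again after seven days, but this needs welfare approval in place of the usual three-month rest, and the second clutches may fertilise less well. Keep the mothers individually identified and reserve two rested backups for week two.

For Wednesday gastrulae, inject about 500 units of hCG on Monday evening and hold the females at 16 to 18 °C. On Tuesday, squeeze eggs hourly and fertilise with fresh macerated testis, aiming for 4,000 eggs in week one to allow for losses. In week two, plan on about two-thirds of the first week's cleavage rate, so aim for 6,000 eggs with extra dishes. That drop is uncertain and clutches vary widely, so score early cleavage both weeks and fertilise more if needed. Label dishes by mother and time.

Dejelly in 2% cysteine at pH 7.8 to 8, select evenly cleaving embryos and keep about 100 per 90 mm dish in 0.1x MMR. At 14 to 16 °C, expect early gastrulae roughly 20 to 24 hours after fertilisation. Splitting dishes between two temperatures spreads the work, but stage by the blastopore. Book a helper for sorting.

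Fix in 1% formaldehyde, typically for 15 to 30 minutes, then quench with glycine, wash and snap-freeze in drained aliquots.

If the dates only reflect your ChIP schedule, it is simpler to collect all 4,000 gastrulae in week one from six females and store them fixed at minus 80. For independent biological replicates, use different mothers each week.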